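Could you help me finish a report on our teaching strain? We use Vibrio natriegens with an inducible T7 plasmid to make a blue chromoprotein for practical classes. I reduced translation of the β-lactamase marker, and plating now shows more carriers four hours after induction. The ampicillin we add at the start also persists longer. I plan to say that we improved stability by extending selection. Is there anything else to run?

Yes, induce both versions without ampicillin, alongside your usual cultures. Your edit also makes the marker cheaper to produce, which could improve retention by itself.

Plate every few hours, divide selective counts by plain counts, and calculate new minus old retention for each medium. Keep your sentence only if the advantage shrinks without the drug. If it stays similar, report a selection-independent gain, probably from lighter burden, and describe ampicillin persistence separately.

The burden explanation is inferred even in E. coli, so let this control guide what you claim for your host.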